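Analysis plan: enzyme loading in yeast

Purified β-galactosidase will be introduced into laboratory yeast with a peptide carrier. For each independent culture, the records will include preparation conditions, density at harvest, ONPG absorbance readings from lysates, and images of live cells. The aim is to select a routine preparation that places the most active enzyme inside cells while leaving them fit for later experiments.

The primary comparison will be suspension buffer, which is expected to matter most: salt-free 10 mM MES, pH 6.0, against PBS. Each will be tested on intact early-log and mid-log cells from YPD. Spheroplasts are omitted because, despite the enzyme's size, wall removal adds fragility without a demonstrated improvement in Xfect peptide delivery.

Every reaction will receive 5 µg of enzyme, complexed with Xfect for 30 minutes and applied for 60 minutes to cells at 4 × 10⁷ per mL. Cells will then receive 1% trypsin for five minutes at 37°C before washing and lysis.

We will calculate OD420/(minutes × assay volume in mL × OD600), convert it against enzyme standards, and compare it with controls lacking peptide. Free enzyme assays in each buffer will reveal effects on activity itself. In separate live samples, interior fluorescence should survive brief exposure to 50 mM citrate, pH 4.0, although this cannot establish endosomal escape.

For Candida utilis, we anticipate a two- to threefold gain from early-log cells in MES over the standard PBS procedure. Evidence across strains is limited, so our own comparison will decide.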